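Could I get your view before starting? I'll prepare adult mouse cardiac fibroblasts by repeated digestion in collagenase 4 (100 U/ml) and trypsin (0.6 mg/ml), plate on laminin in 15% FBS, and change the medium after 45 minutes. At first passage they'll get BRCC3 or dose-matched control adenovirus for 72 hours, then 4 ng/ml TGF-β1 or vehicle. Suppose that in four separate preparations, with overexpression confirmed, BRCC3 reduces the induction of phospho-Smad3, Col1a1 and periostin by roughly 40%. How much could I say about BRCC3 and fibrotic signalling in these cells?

You could say that BRCC3 overexpression dampens TGF-β1–Smad3 signalling and fibrotic marker induction in cultured adult cardiac fibroblasts. Four independent preparations, a dose-matched virus control and agreement between phospho-Smad3 and two downstream markers support that well.

I do wonder what else sticks within 45 minutes, but myocytes largely die or wash away, endothelial cells attach more slowly, and fibroblasts outgrow the few macrophages in 15% serum by first passage. For contaminants to explain a 40% reduction, they would need to supply a large share of the induced Col1a1 and periostin, which are overwhelmingly fibroblast products here. Some fibroblasts will already be partly activated by culture, but both virus groups come from the same preparation, and the vehicle wells account for that baseline.

I'd therefore be comfortable attributing the effect to fibroblasts. Raising BRCC3 blunts their response by roughly 40%, and the fall in phospho-Smad3 points to an action at or upstream of Smad3.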